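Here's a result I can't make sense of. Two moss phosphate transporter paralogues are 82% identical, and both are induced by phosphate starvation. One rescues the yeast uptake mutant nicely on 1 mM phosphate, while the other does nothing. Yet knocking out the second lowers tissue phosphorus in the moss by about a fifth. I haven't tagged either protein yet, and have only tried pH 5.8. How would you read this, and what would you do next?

My best bet is that the second paralogue works in moss but either doesn't reach the yeast plasma membrane, a common problem with plant transporters, or is too weak to support growth alone. The knockout supports a role in phosphate accumulation, though not necessarily direct uptake.

- First, sequence the construct and GFP-tag both proteins, using the first's rescue to check tag tolerance. ER retention suggests trying 25°C or co-expressing PHF1, while no signal suggests codon optimisation.
- Meanwhile, test pH 4.5 to 7.5 and 0.1 to 10 mM phosphate against empty vector, since its optimum or affinity may differ. In a quintuple knockout, run the phosphate series, including zero, with and without 1 mM glycerol-3-phosphate. This supports basal growth, so weak transport may show as a phosphate-dependent advantage over empty vector.
- If yeast stays negative, localise it in moss and measure short-term radiophosphate uptake in starved wild type and independent knockouts. Reduced uptake, restored by complementation, would outweigh the yeast result, while normal uptake would suggest internal redistribution.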